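Endosomes carrying the peptide-trimming enzyme IRAP can almost disappear from immune cells when the trafficking protein Sec22b is knocked down, possibly through misrouting. The knockdown is aimed at a different transport route. Since losing IRAP itself impairs antigen presentation, that route's importance may be overstated.

Antibody mapping has a comparable weakness. A mutation that plugs a hole in the sugar coating of an HIV protein also defeats antibodies against an adjacent patch, which are then wrongly assigned to the hole. Neither manipulation is as selective as its purpose suggests.

**Worked case**

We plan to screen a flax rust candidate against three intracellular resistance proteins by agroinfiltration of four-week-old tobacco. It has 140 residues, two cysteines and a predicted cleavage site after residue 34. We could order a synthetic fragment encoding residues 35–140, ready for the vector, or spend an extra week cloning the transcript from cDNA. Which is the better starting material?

The fragment commits us to one supposedly selective change. Export corresponds to the targeted route or hole, while residues just before position 35 may be the bystanders, needed for stability or recognition. Losing them could make all three tests negative despite a real match.

Cloning keeps those residues available. Truncation at a distant predicted site can abolish recognition that a slightly shorter deletion spares, but full-length effectors can fail as well. Recover the coding sequence from start to stop, then use PCR to make proteins beginning at residues 1, 21, 26, 31 and 35. Compare them in one vector, with and without each resistance gene. If only two are affordable, choose full length and a deletion of 20 to 26 residues.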